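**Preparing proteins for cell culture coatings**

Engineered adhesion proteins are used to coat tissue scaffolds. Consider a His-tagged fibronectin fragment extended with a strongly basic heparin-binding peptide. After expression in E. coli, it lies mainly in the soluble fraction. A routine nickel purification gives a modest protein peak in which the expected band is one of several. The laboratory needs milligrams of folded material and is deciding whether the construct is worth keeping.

Rejecting this construct as a poor producer would confuse what the column captured with what the cells made. Soluble proteins bearing cationic peptides often escape during loading and washing, leaving host proteins to dominate the eluate. A hidden tag, soluble aggregates and association with other proteins are all possible explanations. Removing nucleic acids and working quickly may leave this loss untouched.

The key change is a long exposure of the whole lysate to the mild detergent sarkosyl (N-lauroylsarcosine).

1. Break the cells in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Reserve a portion for ordinary purification.
2. While the debris is still present, add 10 mL of 2% sarkosyl in that buffer per 90 mL of lysate, for a final 0.2%.
3. Rock gently at room temperature for 15–18 hours.
4. Spin for 45 minutes at 15,000 × g and 4°C, then pass the supernatant through 0.45 µm and 0.22 µm filters in turn.
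5. Apply it to the column and wash with Tris and salt buffer. Run a linear gradient into that buffer containing 500 mM imidazole and 0.2% sarkosyl.
6. Remove the detergent by thorough dialysis, for example against 166 mM sodium bicarbonate pH 8.0, with or without 333 mM NaCl.

Judge the construct only after comparing the two portions. Blot their flow-through and wash fractions, and multiply each eluate's total protein by its fractional purity to obtain the yield. Examine the dialyzed material by dynamic light scattering and compare cell attachment per mole of fragment. Sarkosyl slightly alters conformation while present, although proteins generally come through folded.

Experience is limited to a few protein scaffolds, and those sensitive to detergent or proteases may be unsuitable. If shortened products appear, try a briefer or colder incubation, recognizing that neither is validated.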